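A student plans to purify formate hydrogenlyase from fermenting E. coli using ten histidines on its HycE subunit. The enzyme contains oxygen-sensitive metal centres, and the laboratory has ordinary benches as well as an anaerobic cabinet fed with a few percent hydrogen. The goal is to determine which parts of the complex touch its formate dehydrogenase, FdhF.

**Question 1. What would most people try first, and why does it disappoint?**

They would do everything in the cabinet to protect the metal centres. This yields active, uniform protein with essentially no FdhF. Purifying in air harms the hydrogenase but leaves FdhF on a fraction of the complexes, so air is the right choice for this goal. Hydrogen may loosen FdhF by reducing a metal site in HycF, although the cause has not been established.

**Question 2. How should the student proceed?**

After fermentative growth, every step belongs in air, including the final crosslinking or grid preparation. Break 10–20 g of cells by pressure or sonication in 20 mM Tris pH 7.5, 200 mM NaCl and 1 mM DTT. If an amine-reactive crosslinker will be used, replace Tris with HEPES and recheck retention. Spin for 15 minutes at 4,000g, then spin the supernatant for an hour at 100,000g. Solubilise the membranes for an hour with 0.5% LMNG, lowering it to 0.005% thereafter. Bind to nickel resin and wash, both at 50 mM imidazole, and collect the protein at about 70–300 mM. Finish with imidazole-free gel filtration, choosing the first main species because the second has lost HycC and HycD.

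**Question 3. What counts as success, and what may be claimed?**

Success means that an 80 kDa band, identified as FdhF by mass spectrometry, elutes together with the Hyc subunits. Neither peak shape nor hydrogenase activity proves this. FdhF will be substoichiometric, so the student should measure the yield before committing further cells. The expected contacts, with HycB and HycF, describe an air-exposed enzyme. Hydrogen uptake will be around twenty times lower, and features near the [NiFe] site or membrane junction deserve caution. The supporting evidence is narrow, and whether an anaerobic atmosphere without hydrogen would save both activity and FdhF remains open.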